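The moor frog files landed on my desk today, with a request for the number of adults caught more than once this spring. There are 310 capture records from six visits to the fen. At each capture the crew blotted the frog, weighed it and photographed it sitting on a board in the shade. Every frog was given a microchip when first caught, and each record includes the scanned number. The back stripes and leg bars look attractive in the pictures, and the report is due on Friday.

A hasty tally would count some returning frogs as newcomers if it depended on software matching these pictures. Dry skin casts misleading shadows even in shade, and a sitting frog conceals its leg bars. When markings supply the identity, I want the animal submerged, with a helper easing its legs back by the ankles. Here, however, every record has a chip number, which neither lighting nor posture can affect. Nothing needs photographing again. I will group the records by number as usual and count the frogs that appear on more than one visit.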